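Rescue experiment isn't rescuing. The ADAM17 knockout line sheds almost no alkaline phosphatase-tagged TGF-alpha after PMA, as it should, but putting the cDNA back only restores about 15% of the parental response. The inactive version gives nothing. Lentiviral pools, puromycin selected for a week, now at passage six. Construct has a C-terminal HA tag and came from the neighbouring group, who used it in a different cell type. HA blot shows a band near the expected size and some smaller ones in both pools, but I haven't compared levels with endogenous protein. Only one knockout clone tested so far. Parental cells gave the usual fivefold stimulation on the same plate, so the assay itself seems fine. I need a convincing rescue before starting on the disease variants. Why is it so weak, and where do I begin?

My best bet is that too little mature ADAM17 reaches the surface, either because few cells express it or because it stalls in the ER. Puromycin resistance doesn't guarantee expression, and the HA band may be mostly precursor.

Begin by blotting parental, knockout and rescued cells with an ADAM17 antibody, with and without Endo H, and staining fixed, permeabilised cells for HA. Lyse with 10 mM 1,10-phenanthroline and a metalloprotease inhibitor such as batimastat, since mature ADAM17 clips its own tail after lysis. Smaller bands shared with the inactive version could include the mature form, around 100 kDa.

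If expression is low or patchy, retransduce and sort for surface ADAM17, using an EF1α promoter if yours is CMV. If the knockout still carries Cas9 and its guide, make the cDNA guide-resistant.

If precursor is plentiful but Endo H-resistant protein is scarce, suspect the construct or limiting iRhom1/2, which it needs to leave the ER. Sequence the whole plasmid, checking species and variants, then compare untagged cDNA matching your cells' species, with and without iRhom2.

If mature levels match parental, suspect the clone. Test two more knockouts or a knockout pool, and compare reporter expression, calculating shedding as medium AP over total AP.

Transiently cotransfecting untagged ADAM17 and reporter is a quick parallel test, and a strong rescue would give you a workable system for the variants.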